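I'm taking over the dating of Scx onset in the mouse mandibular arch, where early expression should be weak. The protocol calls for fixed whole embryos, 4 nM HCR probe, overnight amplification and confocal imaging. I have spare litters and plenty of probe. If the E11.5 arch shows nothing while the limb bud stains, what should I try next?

My instinct is to add reagent, but the target is buried in packed material, and supply matters little if entry is the limit. Even a whole night of room-temperature trypsin under-samples protein aggregated on beads, possibly because the interior stays out of reach.

The arch is probably my aggregate. Extra probe brings up Scx in limb and ribs while leaving the jaw blank, so I'd feel reassured and still date onset late.

I'll go to fresh-frozen sections instead, as limb staining can't establish absence in the face. That means unfixed heads in OCT, serial 12–20 µm sections, and 15 minutes of cold 4% paraformaldehyde on the slide. I'll step back through younger stages until the arch matches no-probe controls.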